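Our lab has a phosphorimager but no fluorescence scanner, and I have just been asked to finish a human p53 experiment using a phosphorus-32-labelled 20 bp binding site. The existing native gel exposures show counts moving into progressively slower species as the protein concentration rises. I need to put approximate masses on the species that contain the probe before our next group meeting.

The standard route is a native shift for binding and a separate cross-linked protein gel for size, but that leaves me guessing which band matches which. Splitting the job assumes that SDS sends all the DNA to the front because glutaraldehyde hardly reacts with duplexes. In fact, lightly fixed p53 takes short DNA along with it, so I can look for counts on the sizing gel itself.

After binding, I'll give the samples 20 minutes with fresh 0.025% glutaraldehyde, add SDS buffer, leave out the boil and run a 4–12% gel at 4°C. Free probe may enter the lower buffer, which I'll treat as radioactive. I'll expose the wrapped gel, stain it afterwards and align the two images. Counts around 260 kDa would identify a loaded tetramer, and higher rungs would identify loaded multiples.

Swapping dye for isotope shouldn't matter, but I'll verify that with unfixed and probe-only lanes. Unlabelled specific and nonspecific competitors will test specificity. I won't fit a binding constant without knowing what proportion of the DNA survives the run.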